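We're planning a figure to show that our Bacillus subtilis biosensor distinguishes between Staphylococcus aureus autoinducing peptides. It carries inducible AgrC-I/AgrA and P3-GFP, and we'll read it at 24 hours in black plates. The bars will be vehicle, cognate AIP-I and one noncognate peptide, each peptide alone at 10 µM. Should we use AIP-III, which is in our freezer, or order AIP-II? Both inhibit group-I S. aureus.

The two look interchangeable because of what they do in the receptor's original species, and your sensor is a different species. Ligands that act alike in one cellular setting can part company in another, so their native classification can't make the choice for you.

These two do part company, although you couldn't deduce which way, and the cause hasn't been established. In Bacillus, AIP-II falls below vehicle, while AIP-III climbs about 70% of the way from vehicle to AIP-I. Basal AgrA activity may also keep AIP-I at only around double the background. With the freezer peptide you'd have two similar bars, and might decide that the sensor was badly built.

Order AIP-II. A native inhibitor can be an activator in this host, and the native response size is no guide either. Plot blank-corrected fluorescence per OD600, and add an uninduced bar so readers can see how much signal comes from induction alone. If that background is high, titrate the inducer, rechecking growth and the AIP-II response. Show AIP-III as an extra bar to mark the limit of the sensor's selectivity, but rest the demonstration on AIP-I against AIP-II.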